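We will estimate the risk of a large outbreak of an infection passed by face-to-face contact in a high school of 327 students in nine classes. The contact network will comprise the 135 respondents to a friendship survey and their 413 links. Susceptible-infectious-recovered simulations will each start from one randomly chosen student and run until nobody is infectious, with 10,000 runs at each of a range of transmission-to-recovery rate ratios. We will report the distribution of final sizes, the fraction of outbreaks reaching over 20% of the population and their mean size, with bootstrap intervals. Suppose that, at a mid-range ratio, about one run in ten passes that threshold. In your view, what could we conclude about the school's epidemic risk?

A network SIR simulation can transmit infection only along the links it is given. Whether an outbreak takes off depends on how many onward contacts each case has and on the chance of transmission across each. Removing people or links removes routes, so a sampled network does not behave like a smaller copy of the whole.

The question is whether enough is missing here to matter. The 135 respondents are 41% of the school, and their 413 links give about six contacts each. If response was roughly random, only about 17% of friendships would have both members in the sample, and the true average would be nearer 15 friends. Face-to-face transmission also occurs between classmates and others who would never name each other as friends. Such encounters may be brief, but they are numerous, and some connect otherwise separate classes.

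Both omissions push the estimate down. One large outbreak in ten runs suggests that the sampled network is near its epidemic threshold, where the result is especially sensitive to missing links. Restoring the non-respondents alone would multiply onward contacts by roughly 2.4, putting the same infection well above that threshold. Large outbreaks would then probably be several times as frequent and reach a much greater share of students. The 10,000 runs and bootstrap intervals address only simulation noise, so they would give a narrow interval around a biased value.

The one-in-ten figure therefore describes the respondents' friendship network and probably substantially understates the school's risk at that per-contact ratio. A school-wide estimate needs all 327 students, with contact durations measured by proximity sensors or reconstructed from plausible within-class and between-class rates, and with results shown across those assumptions.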